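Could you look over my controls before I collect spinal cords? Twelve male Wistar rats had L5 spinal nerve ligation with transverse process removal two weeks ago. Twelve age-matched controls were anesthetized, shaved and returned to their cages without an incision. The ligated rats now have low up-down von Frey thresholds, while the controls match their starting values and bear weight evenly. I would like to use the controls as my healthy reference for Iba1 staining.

Go ahead. Normal thresholds can mislead after sham surgery with nerve exposure and bone removal, because the operated-side paw may still overreact to strong forces at two weeks. Findings differ between labs, so anyone using such shams should check graded responses above threshold against naive rats. Your controls had no incision, so they have no surgical injury to recover from. Report their thresholds and weight bearing, process both groups' tissue together, and describe the difference as the effect of the whole operation, including ligation.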